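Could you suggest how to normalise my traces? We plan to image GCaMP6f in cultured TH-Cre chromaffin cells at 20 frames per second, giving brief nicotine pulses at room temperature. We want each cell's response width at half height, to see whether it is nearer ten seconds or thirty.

Sampling speed is most people's concern, but your frame rate is ample for events that long.

Your cells may differ greatly in brightness, and amplitudes mislead when something besides the indicator shapes the reading. Through a mouse's cleared skull, for instance, running can brighten fluorescence independently of calcium, possibly by constricting vessels. TH-Cre labels chromaffin cells unevenly, and the faintest give roughly sevenfold smaller F/F0, probably because their own glow enlarges F0.

That may well happen in your dishes. However, an enlarged denominator shrinks every point of the rise equally, leaving the half-height crossings where they were. Dim cells do show normal kinetics.

Use standard F/F0, then. Subtract cell-free background, divide by the prestimulus mean, and time the interval between the two crossings halfway from baseline to peak.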